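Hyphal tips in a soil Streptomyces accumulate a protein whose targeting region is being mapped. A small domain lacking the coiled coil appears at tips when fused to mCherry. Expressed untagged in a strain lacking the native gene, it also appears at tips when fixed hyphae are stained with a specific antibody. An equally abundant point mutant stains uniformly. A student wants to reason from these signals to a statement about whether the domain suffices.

Tip signal is the sum of background, free protein and retained protein, whereas signal farther back mainly reflects the first two. Enrichment is therefore (tip − background) / (shaft − background).

This ratio could mislead if retention depended on mCherry pairing fragments in place of their coiled coil. Here the untagged domain also reaches tips, so the tag cannot be what makes targeting possible.

Calculate the ratio as usual across independent cultures. Values consistently above both one and the mutant's ratio support calling the domain sufficient for tip localization, with no further fusions required.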